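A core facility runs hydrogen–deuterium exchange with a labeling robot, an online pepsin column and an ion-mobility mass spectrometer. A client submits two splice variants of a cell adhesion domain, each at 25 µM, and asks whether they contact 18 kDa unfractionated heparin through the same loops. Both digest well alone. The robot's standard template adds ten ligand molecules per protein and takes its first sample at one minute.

**1. Will the standard template answer the client's question?**

It may not. Several proteins can crowd onto each chain and perhaps aggregate. Even at 1:1, both variants could look protected throughout and yield few peptides. Ion mobility cannot undo what happened in the vial.

**2. What should the robot be given instead?**

Load each variant at five proteins per chain, at two per chain, and alone. Use heparin (mg/mL) = protein (µM) × chain mass (kDa) / (1000 × ratio), which gives 0.09 and 0.225 mg/mL. Establish that binding survives the labeling buffer, and program an exposure no longer than 30 seconds, pipetting manually if necessary. Titrate to the minimum heparin that yields a repeatable local footprint with good coverage.

**3. How far can the comparison be trusted?**

Loops protected at 5:1 and more strongly at 2:1 are the best candidates. An unchanged loop could still make contact, because binding may be incomplete. The starting ratio has thin support and findings vary, so inspect deuterated spectra at each ratio for both variants.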